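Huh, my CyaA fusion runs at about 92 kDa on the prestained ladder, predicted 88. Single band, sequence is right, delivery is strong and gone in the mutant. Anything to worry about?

No, that is a normal result. A 4 kDa difference at this size is under 5%, well within the accuracy of SDS-PAGE. Prestained markers are only approximate because the attached dye alters their migration, and their apparent sizes shift with the gel and buffer system. Proteins also often run a little away from their calculated mass, depending on charge and how much SDS they bind.

A single band, the correct sequence and strong delivery that disappears in the mutant are the evidence that matters, so carry on with the construct as it is. In the figure, mark the ladder positions and give the predicted mass of 88 kDa in the legend.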